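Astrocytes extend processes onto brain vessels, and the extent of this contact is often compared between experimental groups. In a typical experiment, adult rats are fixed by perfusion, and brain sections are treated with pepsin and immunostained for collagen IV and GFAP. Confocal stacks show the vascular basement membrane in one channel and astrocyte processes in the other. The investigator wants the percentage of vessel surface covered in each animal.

A figure taken straight from a collagen IV mask will tend to be too low. In this preparation, the segments richest in GFAP often show little or no collagen IV, even in healthy rats and after pepsin. The mask discards the best-covered vessels, possibly to different degrees in each group.

Outline vessels with an independent label, first confirming that it continues through GFAP-dense stretches and preserves GFAP staining. In mice, tomato lectin can miss over a third of vessel area, and fluorescent gelatin perfusion can reduce GFAP-positive area. A cold-perfused fluorescent dextran–acrylamide cast is promising but needs validation in rats.

Build the surface from that label alone. Set one contact distance for all groups from the offset between the label and clearly apposed processes. For each animal, calculate:

Coverage (%) = 100 × surface within that distance of GFAP / total vessel surface.

The evidence for the staining gaps is limited and qualitative, so estimate your own bias by recalculating on collagen-positive segments. Without an independent label, explicitly restrict conclusions to those segments.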